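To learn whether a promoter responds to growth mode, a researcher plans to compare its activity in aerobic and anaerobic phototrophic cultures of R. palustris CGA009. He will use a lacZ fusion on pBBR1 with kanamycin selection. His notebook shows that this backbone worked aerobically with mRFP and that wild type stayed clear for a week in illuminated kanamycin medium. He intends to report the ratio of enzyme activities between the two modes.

**1. Do his notebook observations justify the marker?**

No. A clear tube can contain living cells, and kanamycin acts slowly and can leave survivors. It also equals gentamicin for pBBR1 with mRFP while allowing lacZ or RSF1010 constructs to sink below one copy per chromosome. He should start from gentamicin at 300 µg/mL.

**2. What should he measure to justify a marker?**

For each antibiotic, he should record how long wild type keeps growing, then spread it on nonselective plates and wait ten days. Good selection stops growth quickly and for good. Next he should take total DNA from mid-exponential cultures carrying the actual fusion and quantify the marker and dxs against qPCR standard curves of 90–110% efficiency. Dividing the first by the second gives copy number, which should be at least one.

**3. Will aerobic checks cover both conditions?**

They will not. Copy number can shift severalfold in phototrophic growth and imitate regulation. Gentamicin's maintenance advantage there is only inferred, so he should repeat both checks in each mode before attributing the activity ratio to the promoter.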